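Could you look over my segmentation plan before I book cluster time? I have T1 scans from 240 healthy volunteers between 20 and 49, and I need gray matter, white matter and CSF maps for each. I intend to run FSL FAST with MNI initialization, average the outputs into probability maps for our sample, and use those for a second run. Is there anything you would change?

Change the first run to use no priors. Even as a starting point, MNI priors can push FAST toward too much white matter and too little gray. Everyone gets a similar error, so some survives averaging.

Split your volunteers by decade, warp their prior-free partial volume maps to a template built from that decade's scans, and average each tissue separately. Register these priors to each volunteer, then resegment with `-A` for the maps, `-a` for the transform and `-P` to keep them in the final classification. Age matching may achieve little through initialization alone.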